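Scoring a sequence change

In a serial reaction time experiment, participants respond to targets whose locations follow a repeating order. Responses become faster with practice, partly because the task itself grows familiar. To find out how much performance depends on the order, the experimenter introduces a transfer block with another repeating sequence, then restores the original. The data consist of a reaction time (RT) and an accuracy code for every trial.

Subtracting the neighbouring blocks from the entire transfer block will probably make the disruption look too small. Predictions start shifting within two or three cycles of the new sequence, lowering transfer RT. A comparable spell of readjustment raises RT when the original returns, inflating the baseline.

The remedy is to plot median correct RT cycle by cycle and distinguish three quantities. Choose equal early and late windows beforehand, usually two cycles long. For second-order sequences, where two targets predict the next, discard each block's first two trials.

*Initial cost* is early transfer RT minus RT at the end of training. Where rest or warm-up effects occur, use the last training block's early window as the baseline.

*Adaptation* is the early-to-late fall during transfer, less the corresponding fall in the last training block.

*Recovery* is scored from the return block, whose first three cycles belong in no baseline.

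These windows are unvalidated for RT. Always report the whole-block cost, which is more precise and preferable when the transfer curve is flat. Neither cost measures pure sequence knowledge, since a change can slow even correctly anticipated responses.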